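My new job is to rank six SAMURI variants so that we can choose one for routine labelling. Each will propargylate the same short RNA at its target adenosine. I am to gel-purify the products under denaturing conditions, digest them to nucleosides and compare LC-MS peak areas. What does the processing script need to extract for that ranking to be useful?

I should build the ranking on m/z 296.13. The N3 adduct starts at +38 Da but reads +28 Da after gel purification, probably through ring opening and formyl loss. Extracting the calculated 306.12 would miss the product and could make my best variant look dead. UV won't rescue me, since the product co-elutes with guanosine.

I'll compare intact masses before and after purification to check conversion for each variant. The lighter form remains clickable, so I'll click-test the leaders and choose the highest-ranking variant whose product reacts.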